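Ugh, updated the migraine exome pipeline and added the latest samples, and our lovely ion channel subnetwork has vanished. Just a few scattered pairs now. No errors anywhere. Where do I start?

Start by running the original samples through the new pipeline, keeping the old outputs safe. If the subnetwork disappears, the update is responsible. If it survives, look at the added samples. My first bet is that the update silently changed what reaches the network step.

While that runs, compare the old and new heat files, checking how many genes have heat, how many map to the network, and the scores of your channel genes. Missing genes suggest an identifier mismatch or a stricter significance filter. Either can leave scattered pairs by removing the modestly scoring genes that joined things up, so fix the mapping or restore the old cutoff. A cutoff set at a local FDR inflection can also jump when the data change. For HotNet2, a steadier starting rule is FDR below 0.5, or the top 20 genes if fewer pass, since much longer lists admit false positives. Check that scores are still on the same scale, too. If particular genes have cooled, compare their qualifying variants, since new transcripts, frequency databases or quality filters can drop the few carriers behind a signal.

If the scores look similar, feed the old heat file to the new network step. Fragmentation there points to a changed interactome or edge threshold (delta in HotNet2), which may be chosen automatically. Restore the old network and threshold one at a time, and inspect a range of thresholds to see whether the module was just above a breaking point.

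If the samples are responsible, check phenotype labels and ID matching first, then ancestry, relatedness and coverage. A different capture kit or a batch of mostly cases or controls can distort rare-variant tests. Call everything jointly, restrict to sites well covered in every batch (say 10x in 90% of samples), and recompute the principal components.

If all that is clean, the original result may have been fragile. Channel genes are often long and densely connected, so they cluster easily. Rerun the old analysis with shuffled labels to see how often a similar module appears, and test burden across the original module in the new samples alone, provided they include controls. A similar effect with wide intervals keeps it alive, but don't tune settings until it returns.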